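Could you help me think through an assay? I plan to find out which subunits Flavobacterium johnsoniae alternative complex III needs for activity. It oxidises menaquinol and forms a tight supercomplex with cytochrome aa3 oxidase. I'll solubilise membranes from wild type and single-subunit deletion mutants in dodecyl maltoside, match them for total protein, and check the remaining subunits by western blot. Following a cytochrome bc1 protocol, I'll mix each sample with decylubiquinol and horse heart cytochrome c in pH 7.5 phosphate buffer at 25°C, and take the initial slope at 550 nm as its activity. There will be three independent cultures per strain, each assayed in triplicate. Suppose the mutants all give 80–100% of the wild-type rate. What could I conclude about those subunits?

The detail that stands out is decylubiquinol with cytochrome c at pH 7.5. Quinols reduce cytochrome c directly, increasingly so as pH rises, and your initial slope includes that reaction. With an active bc1 complex, it is usually a modest background that you subtract. Here it could be most of the signal.

Your enzyme normally uses menaquinol, a considerably stronger reductant than ubiquinol, so decylubiquinol may be a poor substrate. It also passes electrons to the aa3 oxidase through tethered cytochrome domains, so horse cytochrome c may intercept very few, especially with the oxidase uninhibited. The chemical reaction, meanwhile, runs equally well in every cuvette. If it supplied 80% of the wild-type slope, a completely inactive mutant would still score 80%.

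You therefore could not conclude that any subunit is dispensable. Near-normal rates in every mutant, particularly any lacking the quinol-binding or iron–sulfur subunit, would suggest that the assay barely sees the complex. Replicates would simply reproduce the background, and the westerns would show only that the other subunits are present.

First compare wild-type extract with detergent buffer alone and with extract from a strain lacking the whole complex. If the slopes are similar, switch to measuring oxygen consumption by the supercomplex, using a reduced menaquinone analogue. Correct for quinol autoxidation, confirm cyanide sensitivity and dependence on the complex, and check that each mutant retains its oxidase before comparing rates.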